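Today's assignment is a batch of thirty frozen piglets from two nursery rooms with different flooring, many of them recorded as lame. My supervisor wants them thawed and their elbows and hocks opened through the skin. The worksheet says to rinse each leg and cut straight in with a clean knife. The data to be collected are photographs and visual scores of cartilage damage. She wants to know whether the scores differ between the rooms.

Skin on a thawed piglet carries plenty of live bacteria, and a knife passing through it can deposit them in the joint. I know that this spoils cultures, even after a few seconds of searing, because the passengers grow alongside any real pathogen. When culturing, I would put 70% alcohol on first, flame after it had evaporated, and begin with a healthy-looking joint to gauge the background.

Does any of that touch this job? My only outputs are pictures and cartilage scores. Nothing will be incubated, and bacteria introduced by my knife cannot erode cartilage in the minutes before I photograph it. Disinfecting, flaming and control swabs would add work without changing a score. The worksheet is fine as written, and my plan follows it.

1. I'll thaw all the carcasses in the chiller for the same length of time, so that storage changes affect both groups alike.
2. I'll ask someone to code and shuffle them, keeping me unaware of their rooms.
3. Wearing gloves, I'll rinse each leg and open the joint with a clean knife, steering clear of the articular surfaces.
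4. I'll photograph each surface straight away, before it dries, with a label, a ruler and constant lighting.
5. I'll score both elbows and both hocks on the same scale, noting accidental knife marks separately.
6. I'll combine the four scores into one value per piglet, since joints from one animal are not independent, then break the code and compare the distributions.

In my write-up I'll mention that the material had been frozen. I'll also point out that, with only one room per floor type, a difference between rooms cannot be pinned on the flooring alone. I can move the carcasses to the chiller this afternoon.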